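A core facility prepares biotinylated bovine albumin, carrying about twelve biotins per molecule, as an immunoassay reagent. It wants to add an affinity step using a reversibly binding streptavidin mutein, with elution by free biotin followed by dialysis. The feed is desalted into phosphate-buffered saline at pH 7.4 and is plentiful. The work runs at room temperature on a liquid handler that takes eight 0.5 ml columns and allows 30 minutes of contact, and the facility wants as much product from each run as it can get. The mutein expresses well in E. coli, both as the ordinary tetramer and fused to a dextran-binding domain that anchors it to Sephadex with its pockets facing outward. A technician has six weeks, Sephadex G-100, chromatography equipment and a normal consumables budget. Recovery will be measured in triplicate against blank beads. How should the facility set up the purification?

The fusion is attractive because it needs no coupling chemistry and leaves its pockets facing outward. Sephadex G-100, however, is a size-exclusion gel as well as an anchor. A streptavidin tetramer carrying four dextran-binding domains is likely to be near or beyond its exclusion limit, and albumin, at about 66 kDa, enters only a small part of the bead volume. Binding would probably be confined to a thin outer shell, giving low capacity however well the pockets are oriented. With plentiful feed and a fixed 4 ml of total bed, capacity determines the output. G-100 is also soft and may compress under pumped flow.

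The anchor presents a further risk because it is noncovalent. Any fusion that leaches could bind the albumin again once dialysis removes the free biotin, cross-linking the reagent. Covalently coupling the ordinary tetramer to wide-pored agarose will obstruct some pockets, but opening the bead interior to both proteins should more than repay that loss. Thirty minutes allows useful diffusion into such beads, and the phosphate-buffered feed suits binding.

The twelve biotins can also bridge neighbouring tetramers, making elution slower than the mutein's affinity suggests. Excess free biotin should capture pockets as they open, so this argues for allowing time in elution, though the extent of retention is uncertain. Residual biotin could interfere with the immunoassay, but the planned dialysis deals with that.

The facility should therefore buy NHS-activated, cross-linked 4% agarose and couple the ordinary tetramer at around 5 to 10 mg per ml, which fits the budget and the six weeks. The eight columns should be loaded to saturation, washed and eluted with about 5 mM biotin, pausing the flow between fractions. The planned triplicates against blank beads can then establish the milligrams recovered per run after dialysis.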